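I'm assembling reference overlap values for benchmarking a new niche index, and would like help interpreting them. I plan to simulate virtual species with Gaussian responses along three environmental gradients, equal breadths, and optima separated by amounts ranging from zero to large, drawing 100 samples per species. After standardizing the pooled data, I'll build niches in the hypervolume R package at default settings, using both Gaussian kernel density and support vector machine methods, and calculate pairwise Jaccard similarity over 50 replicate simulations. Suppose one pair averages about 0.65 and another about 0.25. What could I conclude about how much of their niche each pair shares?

I first ask what two identical niches would score. Each boundary is estimated from only 100 points in three dimensions, so the sparse edges will differ between samples, and every mismatch shrinks the intersection while enlarging the union. If each estimate shares roughly 80% of its volume with the other, Jaccard is already down to 0.67. That is a plausible amount of mismatch here, and averaging 50 replicates only makes the biased value more precise.

The remaining steps also leave their mark. Kernel smoothing inflates niches and can add overlap between separated species, while the support vector machine draws tighter, more sample-dependent boundaries. Random-point approximation adds error, probably less than the original sampling does. Pooled standardization merely rescales both niches together, so I would not blame it.

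I would conclude that the first pair overlaps more, but I would not call them 65% and 25% shared. The 0.65 pair could have identical or nearly identical niches, whereas 0.25 probably reflects real separation of uncertain size. I would read both against your zero-separation results for each method and check convergence with larger samples. For the benchmark itself, I would calculate true overlap directly from the known Gaussians at a stated contour, such as 95%.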